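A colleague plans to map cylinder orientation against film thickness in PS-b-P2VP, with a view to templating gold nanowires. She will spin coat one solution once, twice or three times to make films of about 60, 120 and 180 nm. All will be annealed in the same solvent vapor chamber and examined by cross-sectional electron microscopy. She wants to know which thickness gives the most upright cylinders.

This design changes the number of coats along with the thickness, so it cannot tell their effects apart. A shared anneal does not guarantee a shared starting point. In blade-coated PS-b-PMMA on a neutral substrate, PMMA cylinders are randomly oriented in one 160 nm coat but vertical in two 80 nm coats, even after long heating. Her polymer, spun and solvent annealed, may or may not be similarly sensitive.

She should first make a few 120 nm films in one coat from a stronger solution and a few in two coats, checking that the second application leaves the first largely intact. After confirming equal total thickness, she should anneal them together and compare cross-sections. The 180 nm point needs its own comparison of one coat with three. Any difference might come from a faint boundary between coats or from the extra wetting and drying, but she would act on it in the same way.

If the structures match, she can keep her plan for this recipe. If they differ reproducibly, she should make the whole series in single coats and set thickness by concentration.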